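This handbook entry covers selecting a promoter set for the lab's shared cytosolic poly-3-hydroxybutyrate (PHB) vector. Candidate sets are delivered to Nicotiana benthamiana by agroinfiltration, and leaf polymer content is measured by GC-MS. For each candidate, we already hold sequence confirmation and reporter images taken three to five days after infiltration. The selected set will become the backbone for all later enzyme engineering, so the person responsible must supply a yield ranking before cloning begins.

1. Reserve plants for thirteen days and schedule two infiltrations. This matters most, because cytosolic PHB can be undetectable during the reporter peak at days 3–5. Sampling then could make every promoter set appear useless.

2. On day 0, combine equal volumes of pathway and P19 strains at matching OD600, using 0.5 or 1.0 throughout. Infiltrate mature leaves on plants aged four to five weeks and outline the patches so that you can find them again. Use about ten biological replicates per candidate to cover variation, with pathway-free controls to define background.

3. On day 5, repeat the infiltration in every outlined patch, including controls, using the same mixtures made from fresh cultures. Expression otherwise fades after about a week. Whether the repeat dose is essential has not been established, so retain it unless you test its omission.

4. On day 13, score damage and freeze weighed samples of about 100 mg. Do not advance the date for fear of toxicity, since the polymer needs time. Earlier dates require a pilot showing measurable PHB.

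5. Grind the tissue and remove soluble interferents with three one-hour washes at 55°C, the first in methanol and the others in ethanol.

6. Convert the polymer to monomer esters at 100°C for four hours in 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid. Include methyl 3-hydroxyvalerate as internal standard to correct for losses.

7. Separate the phases with 4 mL of 0.9 M sodium chloride and silylate an aliquot of the lower one. Monitor m/z 189 for PHB and 203 for the standard, and convert their ratio to an amount using pure PHB calibrants.

8. Select the backbone only if the reference construct is above both background and the quantification limit, since otherwise you may be ranking noise. Keep candidates with blank harvest-day immunoblots, because the polymer can outlast detectable enzyme.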